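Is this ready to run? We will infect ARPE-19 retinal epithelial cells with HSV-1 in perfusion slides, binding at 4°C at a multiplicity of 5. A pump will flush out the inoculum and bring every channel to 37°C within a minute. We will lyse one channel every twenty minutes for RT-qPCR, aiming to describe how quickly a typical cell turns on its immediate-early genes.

Best answer: Late attachment by leftover virus is the usual objection, but your flush removes the inoculum.

The weaker assumption is that a crisp input gives a crisp response. If each responder hesitates for a different time, the collective rise largely reflects the range of hesitations, however good the switch.

Your pump is an excellent switch, but cells must still deliver genomes to the nucleus and activate them. I suspect the pooled curve will rise more slowly than any typical cell's, so you would underestimate the speed of induction.

For HSV-1 in Vero cells, coordinated entry does not give coordinated expression, even when the coordination extends to nuclear entry. Much of the difference seems to emerge later. Onset is narrowed most by 39°C, and a multiplicity around 20 improves timing beyond the dose needed to infect nearly everyone. Your line needs its own test.

Before running, bind at 20 for an hour in the cold, then perfuse replicate slides at 37°C or 39°C, holding each steady. Image a viral reporter every ten minutes in a few hundred nuclei and compare interquartile ranges of onset. If 39°C is tighter, and a native gene agrees, collect your series there with mock channels at the same temperature.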